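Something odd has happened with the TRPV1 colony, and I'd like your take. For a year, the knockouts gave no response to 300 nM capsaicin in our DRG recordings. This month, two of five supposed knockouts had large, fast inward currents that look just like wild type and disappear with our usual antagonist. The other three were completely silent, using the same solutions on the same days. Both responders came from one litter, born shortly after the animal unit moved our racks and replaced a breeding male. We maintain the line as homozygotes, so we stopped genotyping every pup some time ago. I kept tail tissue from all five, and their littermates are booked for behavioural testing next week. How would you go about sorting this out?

Most likely the replacement male carries a wild-type allele and your two responders are heterozygotes. One copy can give large capsaicin currents, and the antagonist block and three silent animals argue strongly against a recording problem. The other realistic possibility is that cards or animals were swapped during the move.

Genotype all five tails now, along with the new male, the dam and the littermates. Test for both alleles, with known wild-type, knockout and water controls, plus a heterozygote or mixed DNA. A wild-type male with a knockout dam gives all heterozygotes, whereas a heterozygous male gives about half. If both parents are knockouts, or the pups have no knockout allele, look for swapped animals or another sire. Should the responders type as knockouts, repeat with fresh DNA and independent primers, then check which animals those cultures came from.

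Meanwhile, pause that pairing and ask the unit where the male came from. Test the littermates next week only if their genotypes are back, and postpone if he came from another strain, since even knockout pups could then have a mixed background.

Trace all his offspring and flag any data collected from them. Rebuild from verified knockouts, or rederive from stock if none remain, and genotype every breeder before pairing from now on.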